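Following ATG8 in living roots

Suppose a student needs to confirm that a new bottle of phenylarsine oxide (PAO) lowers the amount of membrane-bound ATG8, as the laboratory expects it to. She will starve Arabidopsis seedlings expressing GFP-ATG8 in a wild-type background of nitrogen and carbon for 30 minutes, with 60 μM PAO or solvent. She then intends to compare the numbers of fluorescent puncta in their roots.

Whether a puncta count tracks membrane binding depends on the protein and the conditions. Tagged ATG5, ATG4a and ATG18a lose most of their puncta in starved, PAO-treated Arabidopsis roots while a pool of each still sediments with membranes. ATG8 itself is reported to appear diffuse despite being lipidated in plants without ATG13. Such cases call for fractionation and a separate lipidation assay, as do untested treatments and tissues.

This student, however, is following ATG8 in otherwise wild-type roots after 30 minutes of starvation with 60 μM PAO. Under those conditions, its puncta and its lipidated, membrane-bound form decrease together, so the ordinary reading holds.

She should stagger the treatments to keep exposure times equal, image the same root zone at fixed settings and count puncta per unit area with the sample identities hidden. Each root supplies one value, and the comparison is repeated with independent batches of seedlings. If the count falls clearly below the solvent control, she should read that as less membrane-bound ATG8 and put the new bottle into use.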